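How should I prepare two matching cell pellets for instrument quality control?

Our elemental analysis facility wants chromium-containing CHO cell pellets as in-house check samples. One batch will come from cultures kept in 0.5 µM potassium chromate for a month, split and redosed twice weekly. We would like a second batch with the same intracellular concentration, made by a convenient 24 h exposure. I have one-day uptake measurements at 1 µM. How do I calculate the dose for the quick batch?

You need a measured value from the long exposure first. The tempting calculation lets trapped chromium accumulate until division balances uptake, giving twice the one-day level for cells that double daily. Yet passaged A549 cells can settle at roughly a third of their one-day level, even when redosed and growing slowly. Your quick batch could therefore need less than 0.5 µM.

Support for that ratio is limited to one line, and the mechanism is unsettled. Find out what CHO cells do as follows.

1. Keep pilot cultures at 0.5 µM for two weeks and assay them weekly, continuing if the level is still changing. Always use the same medium volume, harvest density and delay after dosing.
2. Count and size the cells. Intracellular concentration equals chromium amount / (cell number × mean cell volume). Subtract the value for untreated cells.
3. Make the calibration reach low enough. A549 planning factors are about 60–100 times the medium concentration for long exposures and about 260 for one day. They would put your chronic cells at 30–50 µM. Standards equivalent to 10–400 µM in the cells are a reasonable start, to be adjusted after your first readings.
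4. Multiply your 1 µM test dose by the measured chronic burden divided by the burden from that test.
5. Expose cells for 24 h to about 0.3, 0.6, 1, 1.5 and 3 times this estimate, harvesting at the chronic cultures' density. Interpolate the production dose, since uptake may not stay proportional at low doses and density may explain some of the difference.
6. Confirm agreement using sister flasks when you collect the batches. Also sample one day after a feed and immediately before the next, because the harvest value may miss a peak. Analyse the spent medium to see whether chromium is being depleted.

Repeat the pilot if you change the feeding schedule.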